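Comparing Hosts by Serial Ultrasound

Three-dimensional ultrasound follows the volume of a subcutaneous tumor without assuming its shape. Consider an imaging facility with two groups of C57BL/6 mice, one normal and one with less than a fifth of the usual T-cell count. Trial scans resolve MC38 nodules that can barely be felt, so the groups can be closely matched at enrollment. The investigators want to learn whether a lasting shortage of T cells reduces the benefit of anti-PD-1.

Choose the treatment setting by piloting it in both hosts. Even a depleted T-cell pool can control a tiny immunogenic tumor under blockade, so early dosing may hide the defect however precisely volumes are matched.

1. Prepare depleted animals with 200 µg intraperitoneal anti-Thy1.2, followed a week later by thymectomy. Rest them for six weeks alongside sham controls, then verify blood counts.
2. Compare anti-PD-1 alone with isotype at several starting volumes, including 100–200 mm³. Tumors of that size respond in normal mice in some laboratories but not in others. If a starting volume distinguishes the hosts, use it.
3. Otherwise, particularly when advanced tumors resist even in controls, add chemoradiotherapy. Implant 100,000 MC38 cells under the skin of the thigh. At 100–150 mm³, randomize each host group to anti-PD-1 or isotype. This window refers to caliper volume, length × width²/2, so check how your scans correspond.
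4. On that day, day 0, give all four arms 12 Gy to the tumor with the body shielded, plus 4 mg/kg intraperitoneal cisplatin.
5. Inject the assigned antibody intraperitoneally at 10 mg/kg on days 2, 5 and 8.
6. Scan three times weekly until the approved humane endpoint. Fit a mixed model to log volume and test host × treatment × time.

Chemoradiotherapy is thought to release antigen, making T-cell expansion in draining nodes the bottleneck. Controls can then gain from blockade while severely depleted mice do not.

Support for this pattern is limited, and it needs a local pilot of its own. Controls should show a temporary delay from chemoradiotherapy and a clear further gain from anti-PD-1. Without that gain, the comparison is uninformative. If both hosts gain equally, try a more demanding setting. Report all settings, and confine conclusions from this regimen to blockade after chemoradiotherapy.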